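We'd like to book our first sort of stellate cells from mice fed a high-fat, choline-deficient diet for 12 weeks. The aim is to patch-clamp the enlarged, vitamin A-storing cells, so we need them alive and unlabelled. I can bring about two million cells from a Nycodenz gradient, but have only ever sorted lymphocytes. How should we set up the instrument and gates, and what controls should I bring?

Sort on droplet autofluorescence with a ceiling on side scatter, and go gently, because these cells are much more fragile than lymphocytes. Enlarged cells fluoresce green as well as blue, but the most granular tend to emerge opaque and without distinct droplets.

1. Book a 130 micron nozzle at about 10 to 12 psi, or 100 microns at 20 to 25 psi.
2. Bring cells at 1 to 2 million per ml in calcium-free HBSS with 1% BSA and HEPES, filtered at 70 microns. Keep them cold and dark, and run about 1,000 events per second.
3. Lower the scatter voltages until large cells are on scale, then gate generously for singlets. DRAQ7 marks dead cells while leaving live ones unlabelled.
4. Plot 488-excited green (about 513/26) against linear side scatter, preferably from the 561 nm laser. Take the medium scatter band of cells greener than both chow cells and the dim population.
5. Collect into medium with 20% serum and plate promptly on collagen-coated coverslips.

For controls, bring unstained cells, a heat-killed aliquot, a chow prep, and a CD45-stained aliquot to check your gate for macrophages. Plate some unsorted cells too.

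The boundary varies, so first sort a few thousand from the medium and high bands, inspect them, and set the ceiling where opaque cells take over. Expect only about half to be intact even then, so sort two to three times what you need, plus handling losses. If most are damaged, patch straight from the gradient prep, choosing cells by their rapidly fading UV fluorescence. Record from cells with distinct droplets the same day, since more turn opaque in culture.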